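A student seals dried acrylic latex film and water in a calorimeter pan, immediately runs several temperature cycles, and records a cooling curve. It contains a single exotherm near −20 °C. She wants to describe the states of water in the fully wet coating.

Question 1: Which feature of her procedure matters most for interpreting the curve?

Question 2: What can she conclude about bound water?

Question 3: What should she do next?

Answer 1: The film was dry until just before the run. Cycling probably gave water too little time to get inside.

Answer 2: She can conclude little. Such preparation can leave the freezing bound water peak absent and underestimate total bound water by up to about half.

Answer 3: She should keep weighed dry pieces under excess deionized water for a week, then load and scan them. If nothing appears around −40 to −50 °C on cooling, she should lengthen the immersion before declaring that fraction absent.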